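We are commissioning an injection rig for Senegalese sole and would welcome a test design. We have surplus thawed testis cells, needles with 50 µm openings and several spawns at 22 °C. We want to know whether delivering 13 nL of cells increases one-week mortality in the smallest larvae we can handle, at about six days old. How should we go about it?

Very young recipients normally give me pause, because a host may be injectable before it is ready to incorporate a graft. Sole gonads take up cells much more often at the onset of metamorphosis, near day 10, perhaps through a short receptive phase.

Your larvae may well incorporate poorly, but you are counting deaths at a specified age. That count answers your question whether the cells reach the gonad or not, so use the six-day fish.

Divide each spawn randomly into injected and uninjected groups, with replicate tanks of each. Anaesthetise the recipients for one minute in 75 mg/L MS-222, inject, and count survivors daily for a week. Expect about a fifth to die even without injection, and judge the procedure by any excess over the siblings.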